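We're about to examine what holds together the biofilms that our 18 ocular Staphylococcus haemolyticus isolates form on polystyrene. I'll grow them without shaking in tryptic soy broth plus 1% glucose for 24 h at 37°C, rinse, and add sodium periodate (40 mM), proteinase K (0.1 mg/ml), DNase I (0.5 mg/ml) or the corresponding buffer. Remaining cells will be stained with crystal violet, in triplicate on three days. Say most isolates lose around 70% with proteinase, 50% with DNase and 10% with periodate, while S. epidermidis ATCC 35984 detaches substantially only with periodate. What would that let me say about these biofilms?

I am looking at what releases attached cells, so the percentages describe structural dependence. Losses of 70% and 50% can overlap because one cell may need both protein and DNA to stay attached.

Could the broth create the pattern? Glucose and the resulting acidification can influence matrix production, so another medium might shift the balance. That limits the scope without invalidating the result. Interference with the reagents seems unlikely, since the broth is rinsed away and each reagent works on at least one biofilm.

I also wonder whether periodate could miss a polysaccharide. Detachment of ATCC 35984 shows that it can disrupt a matrix based on polysaccharide intercellular adhesin under these conditions, while that strain's resistance to the enzymes argues against indiscriminate stripping. A resistant or structurally redundant polysaccharide could remain, but would not undo the evidence for protein and DNA.

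I would say that, on polystyrene in this medium at 24 h, most isolates form biofilms whose integrity depends substantially on protein and extracellular DNA, with little dependence on periodate-sensitive polysaccharide, unlike the reference strain. I would not present the percentages as composition, claim polysaccharide is absent, or assume the same matrix forms on the eye.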